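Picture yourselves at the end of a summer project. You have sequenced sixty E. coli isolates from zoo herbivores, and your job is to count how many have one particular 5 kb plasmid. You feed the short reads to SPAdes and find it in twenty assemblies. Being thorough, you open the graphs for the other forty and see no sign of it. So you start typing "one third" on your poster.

Make that "at least one third". SPAdes can throw away a whole plasmid while tidying its graph, and the contigs come from that tidied graph. You have asked the same witness twice! The evidence may still be sitting in your reads.

So, for all forty, map the trimmed reads to the plasmid alongside that isolate's assembly. Is virtually the whole plasmid covered, beyond just its mobile elements? Is its depth, relative to the chromosome, like a known carrier's? Then count it. Always consult the reads before you call an isolate negative.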